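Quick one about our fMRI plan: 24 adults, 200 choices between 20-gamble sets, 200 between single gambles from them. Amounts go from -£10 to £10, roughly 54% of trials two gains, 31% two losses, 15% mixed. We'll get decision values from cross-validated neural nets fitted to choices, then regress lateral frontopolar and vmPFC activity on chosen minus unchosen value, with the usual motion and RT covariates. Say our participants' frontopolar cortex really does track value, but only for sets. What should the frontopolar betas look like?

Chosen-minus-unchosen regression grew up largely on simple choices between rewards. It relies on the fitted values approximating what people use, and on value being separable from other things that vary with it. Your sets are more complex, so their values could be noisier. However, cross-validation checks that they predict unseen choices, and moderate error would shrink the set betas without erasing them.

Salience is the other candidate, since with gains alone the better option is also the more attention-grabbing one. Your design largely breaks that link. Between two gains, the chosen option usually has the larger absolute value, whereas between two losses it has the smaller. With 54% gain and 31% loss trials, those contributions substantially cancel, so salience would have to be very strong to mimic or mask value. Your RT covariate also absorbs some of the related difficulty effect.

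You should therefore see reliable frontopolar betas for sets and betas near zero for single gambles. The set betas should be positive if activity rises with the chosen option's advantage (negative if it codes the forgone option's), with the same sign in gain and loss trials. Test the set-minus-single contrast directly to establish the selectivity.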